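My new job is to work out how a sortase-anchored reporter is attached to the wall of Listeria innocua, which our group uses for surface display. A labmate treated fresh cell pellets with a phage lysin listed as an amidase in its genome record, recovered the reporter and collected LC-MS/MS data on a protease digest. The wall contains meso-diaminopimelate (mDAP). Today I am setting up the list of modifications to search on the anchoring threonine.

I could start every candidate at L-Ala, but the lysin's label may reflect only homology, and fresh pellets contain active hydrolases. In intact C. difficile, the presumed amidase CD27L can release anchors beginning at D-Glu. That evidence is limited and may not transfer to Listeria, so I will search both ways.

With L-Ala present, the tripeptide adds 372.164 Da and the tetrapeptide adds 443.202 Da. Without it, they add 301.127 and 372.164 Da. I will also allow attached sugars, amidation and dimers with neither, one or both stems trimmed.

The value 372.164 appears twice, so even a perfect hit there leaves the cut unknown. I will call Glu first only if several ions agree, including Glu loss (129.043 Da), y ions retaining 243.122 Da and C-terminal Ala loss (89.048 Da). Losses of 71.037 and 200.080 Da would indicate retained L-Ala. Anything the reporter's own residues could explain does not count.

Threonine-containing y ions at +172.085 Da will test attachment through mDAP. If trimming appears, digesting purified, enzyme-free walls will test whether the lysin is responsible.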